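When does failing a test tell you nothing? Suppose that you capture a membrane protein with an antibody and a partner comes along. You might insist that capturing the partner must recover the first protein too. Many true partners fail that return test, perhaps because a tag is buried or the complex comes apart.

Or suppose that you make fly mutants by excising a transposon, keeping only lines with an altered PCR product around the site. A line can lack the protein yet give a normal band, possibly owing to a small, distant lesion. Each rule describes the familiar positive and then excludes the others.

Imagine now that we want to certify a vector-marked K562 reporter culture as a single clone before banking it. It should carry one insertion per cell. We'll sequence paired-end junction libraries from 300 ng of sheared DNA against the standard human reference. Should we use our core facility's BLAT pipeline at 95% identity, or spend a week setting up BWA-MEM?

Notice that the first route makes resemblance a condition of being counted, so whatever is real but dissimilar leaves no trace. Identity here is the return capture, or the altered band. A second clone is the overlooked partner or mutant. All its reads have the same flank, and can fail together, probably where the cells differ from the reference. A mixed culture would then look pure.

Spend the week. Most sites survive a 95% cutoff, but it can erase even the largest. Run BWA-MEM without an identity threshold, and ask for three perfectly matched genomic bases at the junction, 60 aligned bases, and high mapping quality in repeats. Confirm that clones of known copy number yield all their sites. If a second site appears, size it with unique molecular identifiers in the linker, or failing that with raw reads, because shear-length counts understate the bigger clone even after correction.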